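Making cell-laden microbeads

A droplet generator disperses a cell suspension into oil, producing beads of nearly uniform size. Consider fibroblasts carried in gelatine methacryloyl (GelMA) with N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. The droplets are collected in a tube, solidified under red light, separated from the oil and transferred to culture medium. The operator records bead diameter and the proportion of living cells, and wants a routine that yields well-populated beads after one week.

Solidification comes long before polymerisation is complete, so a new bead may retain most of its DMA as monomer. Cells tolerate this far better in the cold, probably because they absorb it more slowly. Even rapid recovery into warm medium leaves them unprotected throughout collection, curing and oil removal.

Use no more than about 2% DMA, and run the generator as cool as steady flow allows. Collect short batches at 4 °C, then cure and remove the oil at that temperature. Wash twice for ten minutes in 4 °C medium, allowing about 3 mL per 50 µL of beads. Resuspend in fresh medium, and warm last.

Cooling also affects the material. It slows curing and can make uncrosslinked beads look finished, so test blanks for an hour at 37 °C. It can also raise final stiffness, so hold the chilling time constant and measure the beads' modulus.

This protection has been little tested across cells and formats. Confirm it against room-temperature beads by staining immediately, the next day and after a week.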